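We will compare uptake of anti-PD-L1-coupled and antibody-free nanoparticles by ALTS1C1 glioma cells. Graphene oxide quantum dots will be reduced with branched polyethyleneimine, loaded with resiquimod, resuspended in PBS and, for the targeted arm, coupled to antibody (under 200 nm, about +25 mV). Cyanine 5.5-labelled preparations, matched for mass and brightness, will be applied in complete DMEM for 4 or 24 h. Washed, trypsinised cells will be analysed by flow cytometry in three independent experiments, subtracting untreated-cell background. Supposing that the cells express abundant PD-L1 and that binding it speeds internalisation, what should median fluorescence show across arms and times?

The first thing I would consider is whether the particles stay dispersed, since PBS and DMEM screen charge, and clumps could settle onto the cells and change the delivered dose. To overturn your comparison, aggregation would need to be substantial and quite different between arms, or so severe that sedimentation dominated both. Branched polyethyleneimine provides a hydrated polymer barrier as well as charge, and your particles are under 200 nm after handling in PBS, which already has about the ionic strength of the medium. Serum proteins will coat them, lower their surface charge and perhaps cause modest clustering, but such coats often help stabilise particles. I would not expect this to reverse the ranking.

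The cationic surface will also drive uptake without any antibody. That could hide targeting if nonspecific entry were so efficient that both arms exhausted the available particles or saturated the cells. In complete medium, however, adsorbed protein tempers that stickiness, and abundant PD-L1 provides an additional, faster route. I would expect a substantial antibody-free signal that reduces the fold difference without erasing it.

Finally, flow cytometry counts surface-bound dye along with internalised dye. Washing and trypsinisation should remove much of the surface material, and after hours at 37 °C the remainder is unlikely to dominate, although the measurement is strictly cell-associated fluorescence.

Background-subtracted median fluorescence should therefore be above zero in both arms, higher with anti-PD-L1 at both times, and higher at 24 h than at 4 h within each arm. The targeted 24 h sample should be brightest and the antibody-free 4 h sample dimmest. The relative advantage will probably be clearest at 4 h and may narrow by 24 h as receptor-mediated uptake levels off and nonspecific uptake continues. With mass and brightness matched, that pattern would support antibody-enhanced uptake, though its exact size cannot be predicted from these details.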